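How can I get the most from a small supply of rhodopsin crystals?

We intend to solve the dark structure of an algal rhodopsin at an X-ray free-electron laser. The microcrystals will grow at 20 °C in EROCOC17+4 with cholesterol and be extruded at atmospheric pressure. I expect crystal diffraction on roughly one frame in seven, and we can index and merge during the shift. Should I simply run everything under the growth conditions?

Best answer: Test a 4 °C injector first, because staying warm may waste patterns. For A2A receptor microcrystals in that matrix, cooling from 20 °C nearly doubles indexed patterns per hour. A smaller share of hits indexes, and reflection measurements rise by only about a third. The benefit is not established for rhodopsin, so check it this way.

Confirm that your crystals and matrix tolerate 4 °C. From one loading, collect short blocks at 20, 4 and 20 °C, keeping all other settings fixed and letting each temperature settle. Expect some irregular flow when cold, but go back to 20 °C if sharp lipid rings appear.

Discard consecutive patterns that repeat an orientation, since a lump in the stream may be hit more than once. Compare indexed yields, then merging statistics for equal beamtime.

If the two warm blocks disagree widely, reload and repeat. Otherwise, collect cold when its merged data beat both warm blocks by more than those differ, and stay warm when they do not.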